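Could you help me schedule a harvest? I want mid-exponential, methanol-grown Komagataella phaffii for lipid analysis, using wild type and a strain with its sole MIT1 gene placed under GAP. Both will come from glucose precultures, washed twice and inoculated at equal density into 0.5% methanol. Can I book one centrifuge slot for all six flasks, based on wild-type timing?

Most people would ask about glucose carryover, but two washes deal with that. The shared slot assumes something else: that a steadily expressed regulator keeps pace with an induced one. When the native gene normally surges on a new substrate, a constitutive version can fall behind and hold back the whole pathway.

Mit1 controls the enzymes your cells need to live on methanol. At the wild-type harvest time, the modified cultures will be less advanced, and you could mistake growth-related lipid differences for direct regulation.

A single GAP-driven MIT1 is an incomplete replacement, with lower AOX1 and DAS expression and slower growth. Before booking, pilot one- and two-copy strains against a native-promoter complement for several days, measuring induced transcripts and supernatant formaldehyde too. Take the lowest dosage matching control growth and clearance, and set each harvest from its own curve. Two copies recover growth but not the response to methanol concentration, so keep native control if that matters.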